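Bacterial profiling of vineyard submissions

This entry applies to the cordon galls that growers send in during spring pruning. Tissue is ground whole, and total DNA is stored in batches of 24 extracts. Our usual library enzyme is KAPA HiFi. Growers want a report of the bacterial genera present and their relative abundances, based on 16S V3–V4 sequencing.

Most people reach for 341F/785R, which yields mainly chloroplast.

1. End the reverse primer on a conserved bacterial base mismatching chloroplast. This can nearly abolish chloroplast reads without blockers.
2. Order a phosphorothioate bond between its last two bases, or use non-proofreading Taq. Expect proofreading enzymes to excise unprotected mismatches, restoring chloroplast amplification.
3. Sequence a few extracts with both primer versions, because results vary between labs.
4. Only after confirming suppression, provisionally expect 30–90% bacterial reads. Most others will be mitochondrial, since that template still amplifies.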